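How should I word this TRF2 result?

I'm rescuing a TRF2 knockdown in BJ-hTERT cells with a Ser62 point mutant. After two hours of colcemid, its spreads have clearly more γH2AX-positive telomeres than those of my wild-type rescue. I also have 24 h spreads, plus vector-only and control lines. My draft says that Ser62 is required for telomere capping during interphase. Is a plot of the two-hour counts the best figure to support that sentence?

Best answer: That plot can't tell you when the damage happened. Your sentence assumes that mitotic deprotection needs its usual four hours or so, but changing Ser62 can apparently shorten the wait. Your entire 2 h excess could have formed in mitosis.

Stain untreated cells from all four lines and count γH2AX-positive telomeres in interphase nuclei. About 45 nuclei per line in each of three biological replicates is workable. First check that the vector-only knockdown exceeds the control and that wild-type TRF2 brings it back down.

Then take mutant minus wild-type rescue, replicate by replicate, separately for nuclei, 2 h spreads and 24 h spreads. Don't subtract nuclei from spreads, since they differ in detection and in resolving sister telomeres.

If the mutant's nuclear counts are raised, you can claim an interphase defect. If they're normal, write that the result indicates accelerated mitotic deprotection, and describe 24 h minus 2 h as later accumulation only.

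The evidence for early onset comes from fixed fibroblasts expressing ectopic TRF2, so try shorter arrests and score G2 cells if exact timing matters.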